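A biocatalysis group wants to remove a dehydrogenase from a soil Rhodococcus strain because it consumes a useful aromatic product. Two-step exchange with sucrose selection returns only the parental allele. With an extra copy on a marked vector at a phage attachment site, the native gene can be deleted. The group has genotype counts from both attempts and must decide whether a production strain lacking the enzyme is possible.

Every deletion colony counted has passed three filters: formation, competition and counterselection. Roughly,

deletion colonies / parental colonies = f × c × s,

where the factors are the mutant's relative success at each stage. A lethal deletion makes this product zero, but poor formation, competition or sucrose survival can make it undetectably small. An extra copy could restore it in either case, so rescue cannot establish lethality.

To remove those factors, start with the confirmed deletion strain and exchange its integrated copy. Transform equal amounts of a differently marked vector for the same site, either empty or carrying the gene. Select only the new marker under production conditions, waiting for slow colonies. Count clones that lost the old marker, confirming nulls by PCR and Southern blot.

If E is exchange efficiency and v is the null's relative ability to form colonies, verified swaps per microgram are approximately

N(gene) = E and N(empty) = E × v.

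Hence v ≈ N(empty) / N(gene).

A ratio near one shows dispensability and delivers the desired strain. Zero, with a productive control, supports essentiality. A tiny ratio warrants sequencing for suppressors. If neither vector exchanges, the ratio is undefined, and regulated depletion is needed.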